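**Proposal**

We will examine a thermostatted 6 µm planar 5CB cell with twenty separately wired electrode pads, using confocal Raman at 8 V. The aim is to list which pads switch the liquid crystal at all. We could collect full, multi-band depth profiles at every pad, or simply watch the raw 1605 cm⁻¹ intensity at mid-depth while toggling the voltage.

**Review**

The voltage will affect the light path as well as the molecules, and a stimulus that modifies its own readout can mislead. Here it changes the refractive index and hence the focus. That can create mostly optical differences between depths, which is why comparisons of reorientation need a polarisation-insensitive reference band.

To do harm, however, the effect must be able to change your answer. You want only a yes or no for each pad, and the index changes because the molecules reorient. A dead pad produces neither effect, while an optical contribution is itself evidence of switching.

Choose the second approach. Set the polarisation along the rubbing direction, toggle each pad several times, and list it as working if the raw intensity reversibly follows the voltage beyond the noise.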